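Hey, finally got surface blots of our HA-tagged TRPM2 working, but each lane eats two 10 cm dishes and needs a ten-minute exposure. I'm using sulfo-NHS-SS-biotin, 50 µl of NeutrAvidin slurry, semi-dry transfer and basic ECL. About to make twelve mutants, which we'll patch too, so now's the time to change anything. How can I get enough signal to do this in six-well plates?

You need about twelvefold more signal, and I'd get it from the substrate and transfer. Switch to a femtogram-grade ECL, which may cover much of the gap alone, and dilute the secondary to about 1:50,000. TRPM2 is around 170 kDa, so wet transfer it from a 7% gel onto PVDF overnight at 30 V in the cold, with 10% methanol and 0.02% SDS.

If your tag is C-terminal, use one HA followed immediately by a stop codon. A 3xHA there can strongly reduce human TRPM2 currents despite good surface expression, probably by disturbing the NUDT9H gating domain. One copy largely preserves function, but patch your parent against untagged TRPM2 at 0.2 and 0.6 mM ADP-ribose with matched pipette calcium, so you only clone the twelve once.

Coat the wells with polylysine to avoid losing cells, label with fresh biotin reagent at 0.5 mg/ml for 30 minutes on ice, quench, and lyse in 200 µl. Your 50 µl of slurry is plenty. Elute in 40 µl of sample buffer with 100 mM DTT for 30 minutes at 37 °C, since boiling can aggregate the channel, and load it all.

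Pilot one, two and three wells of wild type with a no-biotin control, aiming for enough signal to see a mutant at a fifth of that level. If you're still short, try the high-affinity anti-HA 3F10 or pool two wells per lane.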